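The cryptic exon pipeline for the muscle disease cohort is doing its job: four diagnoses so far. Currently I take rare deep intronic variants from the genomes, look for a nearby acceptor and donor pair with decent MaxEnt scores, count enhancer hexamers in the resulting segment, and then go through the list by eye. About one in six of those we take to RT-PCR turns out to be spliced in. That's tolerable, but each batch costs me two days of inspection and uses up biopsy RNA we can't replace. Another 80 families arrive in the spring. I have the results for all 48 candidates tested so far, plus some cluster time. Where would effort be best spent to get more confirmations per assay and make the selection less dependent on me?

I'd put the effort into ranking variants with SpliceAI and Pangolin, which capture context that hexamer counts miss. Widen the reporting distance to about 500 nt and examine reference and variant scores at both pseudoexon boundaries.

Replace your count with (exon − flank) / max(exon, flank), using the fraction of bases covered by enhancer and, separately, silencer hexamers. Take 100 nt flanks, skipping the splice signals. Real exons tend to score positive and negative respectively. Cryptic exons may contrast weakly, and antisense Alus are silencer-poor regardless, so use this only to break ties.

Use your 48 results to benchmark each score, since roughly eight positives are too few to train on. See whether those rise to the top, starting with a SpliceAI cutoff around 0.1 to 0.2, then rescore all rare intronic variants to recover missed candidates.

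Turn your inspection into written rules covering phenotype fit, inheritance, a second allele in recessive genes and trace junction reads in GTEx muscle. Have a colleague apply them blind to the 48.

To spare biopsies, test borderline candidates in minigenes first. For families with several candidates, one RNA-seq library is often better value.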